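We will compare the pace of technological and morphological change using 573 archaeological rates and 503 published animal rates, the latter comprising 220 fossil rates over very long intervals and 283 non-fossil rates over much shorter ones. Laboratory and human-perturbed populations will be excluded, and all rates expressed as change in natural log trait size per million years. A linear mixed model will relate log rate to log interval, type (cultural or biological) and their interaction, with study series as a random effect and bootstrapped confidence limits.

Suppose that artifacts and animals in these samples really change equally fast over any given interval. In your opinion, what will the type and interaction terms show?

A rate is net change divided by elapsed time. Because traits pause and reverse, net change grows much more slowly than the interval, and log rate falls roughly linearly with log interval, with a slope near −0.5 for a random walk and −1 for bounded fluctuation. Including interval in the model accounts for this decline. The type term then measures the gap between the cultural and biological lines at the reference interval, and the interaction measures their difference in slope.

Could joining the fossil and non-fossil clusters tilt the biological line and manufacture a cultural advantage? A gap between clusters does not itself bias a slope. They would have to depart from a common line, through curvature or a measurement offset. The likeliest departure is extra accumulated change over millions of years, which would flatten the biological line modestly and make animals look faster at intermediate intervals. A growing cultural advantage would instead require fossils to fall well below the trend shared at shorter intervals, and nothing given suggests that.

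If the two really change equally fast over any interval, I would expect both the type and interaction terms to be near zero, with bootstrap limits probably including zero, while the interval term is strongly negative. Raw cultural rates may still greatly exceed fossil rates, but the model will attribute that to the shorter intervals over which they were measured.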